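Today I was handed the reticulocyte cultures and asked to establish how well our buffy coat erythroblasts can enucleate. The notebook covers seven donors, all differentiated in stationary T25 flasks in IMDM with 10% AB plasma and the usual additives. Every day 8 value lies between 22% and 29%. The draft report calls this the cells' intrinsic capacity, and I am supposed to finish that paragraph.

I cannot call this intrinsic when all seven donors saw the same base. IMDM departs from blood in its nutrients and salts, and a tenth part of plasma does not make up the difference. The same cells might enucleate about twice as well by day 8 in human plasma-like medium (HPLM), and be more numerous too. Support for that comes from a single laboratory, so I should check it here.

I will thaw at least three donors and seed each equally into IMDM and HPLM. Both will get 500 µg/mL holo-transferrin, 3 U/mL erythropoietin and 2% human serum, without insulin or heparin, and fresh medium on days 3 and 6. On day 8, I will score CD235a-positive, DRAQ5-negative cells, inspect cytospins and leave free nuclei out of the counts. Multiplying viable cells by the enucleated fraction and dividing by input will give the yields to compare.

Meanwhile, the paragraph will read: "Enucleation was 22–29% on day 8 in IMDM with 10% plasma. The basal medium probably limited this rate, and longer culture might also raise it."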